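Parts tested out of their assembly can seem feeble because the assembly normally holds them where they work. I've been reading about polyketide synthases, which build carbon chains on a tethered carrier. Cut free, the carrier can still accept building blocks yet yield no product, possibly because it now meets the chain-extending domain poorly. So a fragment can pass one quality test and fail at its real job.

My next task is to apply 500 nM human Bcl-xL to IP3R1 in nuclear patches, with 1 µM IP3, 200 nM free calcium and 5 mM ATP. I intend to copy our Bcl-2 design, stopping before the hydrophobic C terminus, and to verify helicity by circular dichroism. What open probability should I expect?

I'd be cutting a tether too, this time to the membrane, and helicity would reassure me as falsely as carrier loading does. I should expect about 0.25, the same as vehicle, and I might then write off a true inhibitor. Whether the anchor positions the protein or touches the channel is unknown.

The synthase can be rescued with a borrowed carrier, but swapping in Bcl-2 wouldn't answer my question. Purified Bcl-2 inhibits without its anchor, whereas Bcl-xL needs its own. I'll express residues 1–233 and get an intact mass, in case the bacteria shorten it. Next I'll check that around 20 nM halves Bax-induced liposome leakage. Only then will I patch at 0.1, 0.3 and 1 µM, keeping the truncation for comparison.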